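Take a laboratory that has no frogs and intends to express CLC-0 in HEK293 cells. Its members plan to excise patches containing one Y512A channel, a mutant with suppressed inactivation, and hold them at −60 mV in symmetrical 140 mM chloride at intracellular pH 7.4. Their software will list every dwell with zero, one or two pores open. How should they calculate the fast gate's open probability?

Two independent pores, each open with probability Po, occupy the three levels in proportions (1 − Po)², 2Po(1 − Po) and Po². Half the middle term plus the last equals Po, so the summed dwell times give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).

Any additional closure of both pores enlarges only the denominator and lowers the estimate. In oocyte patches under these conditions, Y512A makes such closures often, some too brief to pick out by eye. Expect them in HEK293 cells, and check the zero-current dwell times for a second component.

Duration offers a partial separation. For fast closures with mean τ, the fraction outlasting t is exp(−t/τ). With τ near 10 ms, a 50 ms limit loses exp(−5), under 1%. Any extra closures below the limit remain, so this is a useful compromise with no claim to be the best.

Choose C212S if possible, since in oocytes it has essentially no closures beyond 100 ms. With either mutant, measure τ, and try 5τ first if it differs from 10 ms. Otherwise, drop zero-current events over 50 ms from T₀, and hence from total time, before applying the formula.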